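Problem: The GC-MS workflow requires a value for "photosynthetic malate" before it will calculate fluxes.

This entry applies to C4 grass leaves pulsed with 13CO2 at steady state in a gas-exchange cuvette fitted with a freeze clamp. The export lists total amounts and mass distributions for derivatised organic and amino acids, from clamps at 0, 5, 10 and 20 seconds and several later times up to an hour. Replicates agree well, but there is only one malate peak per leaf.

Cause: Extraction mixes photosynthetic malate with stored malate and, probably, other malate that labels over minutes. Entering the final labelled percentage would count that slow pool too, so it is only an upper bound on any instrument.

Remedy: Choose malate and aspartate ions retaining all four carbons, and correct for natural isotopes, including those of the derivatising groups. Check that the unlabelled percentage (m0) of aspartate drops towards zero in one phase. Aspartate shares malate's precursor and is mostly active, so it tracks the fast pool.

Using each clamp from 0–20 s as a separate point, fit malate m0 = a + b × aspartate m0. Enter 100 − a as the photosynthetic percentage, or total malate × (100 − a)/100 as the amount, and record the confidence interval.

Verification: Compare this with the plateau estimate from the same run, because findings vary between laboratories and the difference may be small. The fit will read low if active malate turns over more slowly than aspartate, and high if much aspartate is inactive.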